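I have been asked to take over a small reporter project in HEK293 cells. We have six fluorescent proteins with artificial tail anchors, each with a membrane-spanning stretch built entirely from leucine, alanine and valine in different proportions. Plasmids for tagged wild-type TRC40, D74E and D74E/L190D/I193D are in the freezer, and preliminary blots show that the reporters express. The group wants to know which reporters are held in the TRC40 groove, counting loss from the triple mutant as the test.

The step that matters most is reading the transmembrane residues, because they tell me whether the triple mutant is a fair negative control. Its aspartates can retain tails with a central histidine, as found in golgin-84, CASP and giantin. With such a tail, I would need the opposite-charge mutant before calling persistent binding groove-independent. Our anchors contain only leucine, alanine and valine. Nothing in them could pair with a negative patch, so I will use the planned comparison.

1. I will calculate each anchor's mean Kyte–Doolittle hydropathy by summing the residue values and dividing by the length. Values around or above 2.05, that of Sec61β, favor trapping, although there are exceptions on both sides.

2. I will express each reporter with empty vector, wild type, D74E or the triple mutant, and check that the inputs contain comparable amounts of reporter.

3. I will lyse without detergent or crosslinker, ultracentrifuge to remove membranes, and immunoprecipitate the bait from the cytosol.

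4. I will blot for reporter and bait, including endogenous emerin as an ordinary client that should drop strongly with the groove mutations.

5. I will divide reporter signal by bait signal in each lane, then divide the triple mutant's ratio by the D74E ratio. Reproducible enrichment with D74E over empty vector, followed by a strong drop with the mutant, supports groove binding. A reporter that binds both equally will stay off the list.

6. I will check by microscopy that D74E makes the positive reporters diffuse, that digitonin washes this pool out, and that the groove mutations restore membrane staining at least partly.

That answers the binding question with the plasmids we already have. If the group later asks whether these reporters need the pathway, I will deplete TRC40 and WRB together and measure reporter levels, since a trapped protein may still have a backup route.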